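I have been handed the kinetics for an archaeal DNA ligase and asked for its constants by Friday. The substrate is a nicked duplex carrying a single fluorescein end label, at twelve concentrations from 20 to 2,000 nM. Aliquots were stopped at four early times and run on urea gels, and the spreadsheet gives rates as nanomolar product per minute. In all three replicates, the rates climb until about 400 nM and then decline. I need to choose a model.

These numbers arise from separating sealed strands from unsealed ones and multiplying the fraction ligated by the substrate concentration. That multiplication matters, since the fraction alone would fall with ordinary saturation. My spreadsheet already holds amounts of product.

I would distrust this shape if it came from a molecular beacon read in solution. At a few hundred nanomolar, a beacon's fluorescence can lag behind sealing, making an uninhibited enzyme look inhibited. I would then fit only the lower concentrations and test the downturn on a gel with quencher-free substrate.

But that is how these rates were measured in the first place. Nothing had to open or brighten for product to be counted, so a beacon delay cannot explain the decline.

I will keep all twelve concentrations and fit the usual substrate-inhibition equation, v = Vmax[S]/(Km + [S] + [S]²/Ki). After comparing its residuals with those of the plain hyperbola, I will calculate kcat = Vmax/[E] and report Km, kcat and Ki with confidence intervals.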